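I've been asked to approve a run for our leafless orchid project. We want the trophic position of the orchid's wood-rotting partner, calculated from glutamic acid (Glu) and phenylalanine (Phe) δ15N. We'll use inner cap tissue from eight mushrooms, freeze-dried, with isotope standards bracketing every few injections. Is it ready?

Most people would ask about instrument drift, but the bracketing standards cover that.

I'm more interested in the subtraction, since a difference misleads whenever its supposed constant changes. The orchid would worry me: in fungus-fed plants, Phe can climb 11–20‰ above the source while Glu stays put, giving a falsely autotrophic result.

That climb happens in the plant, though, after the nitrogen has left the fungus. Inner cap tissue contains no orchid. In fungi themselves, Glu rises while Phe stays close to the autotroph baseline, which is what the formula assumes.

So I'll approve the run as written. I'll calculate (Glu − Phe + 8.4)/7.6 + 1 for each mushroom and report the mean and spread, expecting roughly 2–3.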